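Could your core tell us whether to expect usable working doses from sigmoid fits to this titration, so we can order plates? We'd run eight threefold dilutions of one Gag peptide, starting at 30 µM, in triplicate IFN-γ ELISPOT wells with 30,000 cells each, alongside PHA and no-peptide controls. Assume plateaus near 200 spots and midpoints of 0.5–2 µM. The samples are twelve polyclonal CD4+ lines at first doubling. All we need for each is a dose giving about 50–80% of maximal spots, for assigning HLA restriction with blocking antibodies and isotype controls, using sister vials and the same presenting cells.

Eight threefold steps from 30 µM take you down to about 14 nM, so midpoints of 0.5–2 µM sit well inside the series. With an ordinary slope near one, the top dose gives about 94–98% of maximum and the bottom gives under 3%. Both ends of each curve should be adequately defined. Your 50–80% window then runs from the midpoint to four times that concentration, wide enough to contain at least one dose you actually tested.

Suppose you get a tidy sigmoid. Could it point to the wrong dose? Merging spots can create a false plateau, but around 200 per well is normally countable. Spontaneous secretion could inflate the response, but the no-peptide wells will show that. A polyclonal line may blend several sensitivities, which would matter if you wanted an affinity, but you only need a concentration that gives a certain share of its spots. Counting noise at 100–160 spots is about 5–6% for a triplicate mean, and even with some pipetting variation, that is small beside your window.

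Suppose instead that a line looks flat or never quite levels off. Your assumed plateaus and midpoints leave little room for either, and PHA would identify cells that had lost the ability to respond. A shallow curve would make the fitted maximum less certain, but it would also widen the range of acceptable doses, so the error would cost you little.

The remaining question is whether the dose carries over to the blocking assay. Further expansion could change the clonal mixture, and different presenting cells could shift sensitivity, but sister vials and the same presenting cells remove both concerns. The isotype wells will also give you the unblocked response on the day, so modest drift between runs will not be mistaken for inhibition.

You can expect usable working doses. Order the plates for the design as it stands, which needs 360 titration wells with both controls in triplicate, and take each line's dose at about 65% of its fitted maximum.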